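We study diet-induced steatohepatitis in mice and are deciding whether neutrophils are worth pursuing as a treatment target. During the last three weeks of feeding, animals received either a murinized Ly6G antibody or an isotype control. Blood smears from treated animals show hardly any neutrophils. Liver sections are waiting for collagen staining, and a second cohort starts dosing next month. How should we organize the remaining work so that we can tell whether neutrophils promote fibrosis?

Use the second cohort to learn what the antibody adds as well as what it removes. Murinized anti-Ly6G can raise monocytes despite excellent neutrophil clearance. Since monocyte-derived cells influence liver scarring, you could discard a good target or pursue a false one. This warning rests mainly on limited work in skin, so your livers need direct measurement.

Take blood at baseline, a day after each dose and before redosing, then digest weighed samples of perfused liver. Use a myeloid panel that does not depend on Ly6G, which will be masked, and that separates monocytes from Kupffer cells. Obtain neutrophil and monocyte numbers per microliter and per liver, since percentages shift whenever one population disappears. Divide by the values in diet-matched isotype controls and attach confidence intervals.

With durable depletion and clearly unchanged monocytes, go ahead and interpret the collagen. If monocytes expand in either compartment, first repeat with a regimen that you verify leaves them alone. Rat 1A8 with its own control is a candidate, although its weaker depletion may not last three weeks, making genetic neutropenia necessary. Less fibrosis under both approaches would support your target.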